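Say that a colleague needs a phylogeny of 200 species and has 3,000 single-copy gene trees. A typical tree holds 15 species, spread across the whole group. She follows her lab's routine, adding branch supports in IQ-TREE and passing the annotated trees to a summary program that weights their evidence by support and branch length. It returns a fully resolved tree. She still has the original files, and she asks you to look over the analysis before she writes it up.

Most people would start where she does, with hybrid weighted ASTRAL, and usually they would be right. When simulated gene trees are noisy, highly discordant and randomly missing 20–60% of species, it is more accurate than unweighted ASTRAL-III. At 80% the order flips, though the gap is modest and its cause has not been found.

Her genes lack more than 90% of species. How weighted methods rank on real data that sparse is an open question, so this single run is not enough. Replacing it with one ASTRAL-III run would also fall short. At this sparsity, ASTRAL-III can miss something like three branches in ten, largely because good splits never enter its search. Asteroid usually does better, with unweighted ASTER next.

The review should request these changes.

1. Record the fraction of species missing from each gene, and state that the absences are scattered. The typical value is 1 − 15/200, or 92.5%.
2. Return to the gene trees saved before annotation. IQ-TREE resolves polytomies as it adds supports, and unweighted programs would count any resulting false branches in full.
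3. Run Asteroid, unweighted ASTER and ASTRAL-III on those originals, noting ASTRAL-III's quartet score.
4. Compare the three topologies. If they are the same, report that tree.
5. If they differ, rerun ASTRAL-III on the same input, passing the Asteroid tree through `-e` so that its splits join the search.
6. Compare the two ASTRAL-III scores. An increase means the initial search was too restricted, and the rerun should replace it.
7. With or without an increase, describe the remaining conflicts as uncertain.

Should she have the resources for only one new analysis, she should run Asteroid and write up its tree.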